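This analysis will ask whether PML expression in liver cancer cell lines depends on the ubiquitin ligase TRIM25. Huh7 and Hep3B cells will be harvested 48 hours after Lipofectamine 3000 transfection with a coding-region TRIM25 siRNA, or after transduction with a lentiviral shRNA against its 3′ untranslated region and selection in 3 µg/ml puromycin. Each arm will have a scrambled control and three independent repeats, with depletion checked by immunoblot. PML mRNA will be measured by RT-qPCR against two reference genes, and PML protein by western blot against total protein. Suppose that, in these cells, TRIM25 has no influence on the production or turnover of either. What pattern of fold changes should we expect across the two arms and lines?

Let's follow PML from its gene to the final ratio. Transcription responds to interferon and stress, so lipid, duplex RNA, virus or selection could raise it. Each scrambled control gets the same handling, however, and we divide within each arm, so shared induction cancels. The baselines can differ between arms and lines without moving the fold changes.

Next, the message is spliced, translated and eventually degraded. Could a partly matching interfering RNA remove it, or silence one of its regulators? It could, but we would need that particular sequence to hit this particular pathway appreciably, and most seed effects are modest. To mimic TRIM25 dependence, two unrelated sequences would have to push PML the same way, which is unlikely. We then extract, reverse transcribe and amplify the RNA. Bulk losses are corrected by our two reference genes, and any splice forms our primers miss are missed in the control too.

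Now we follow the protein. It comes in several isoforms, acquires SUMO and collects in poorly soluble nuclear bodies. Some can stay in the pellet after mild lysis, and some runs above the main bands or transfers poorly. Total protein normalisation won't restore that material, but the loss only distorts our ratio if it differs between knockdown and control. Recovering half from each still gives one, and we have no particular reason to expect redistribution. Hot SDS lysis and quantifying the same bands throughout keep this concern small.

So we should expect fold changes near 1 for both PML mRNA and PML protein, with siRNA and shRNA, in Huh7 and Hep3B, while TRIM25 itself clearly falls. As a rough guide, individual repeats might scatter by 20 to 30 percent, with the blots noisier than the qPCR, but with no consistent direction across arms or lines.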